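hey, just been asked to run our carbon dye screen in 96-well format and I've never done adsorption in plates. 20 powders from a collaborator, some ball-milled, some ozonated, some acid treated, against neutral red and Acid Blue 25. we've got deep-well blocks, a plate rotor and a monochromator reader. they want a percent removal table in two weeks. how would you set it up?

I'd do the adsorption in the deep-well blocks, spin, and read the supernatant in clear flat-bottom plates. Start with 1 mL per well, 0.5 mg/mL carbon and 100 mg/L dye, made from equal volumes of double-strength stocks. Dosing is usually the biggest error, so weigh at least 20 mg of each dried powder into a slurry and dispense with wide-bore tips while it stirs. Anything that floats or settles too quickly is better weighed into larger tubes at the same ratio.

Buffer everything, because the acid-treated and ozonated powders can shift the pH, and neutral red changes color around pH 7. I'd use 20 mM acetate at pH 5 for both dyes and spot-check the final pH.

One block per dye holds all 20 powders in triplicate, a dye-free blank for each, eight dye-only controls and eight wells for buffer blanks and a reference activated carbon. Scatter the replicates, seal with a mat and mix for 24 hours in the dark, ideally end over end, since gentle shaking won't suspend carbon in deep wells.

Spin at 3,000 g for 20 minutes, if the rotor and blocks allow, and transfer 200 µL. Read at the peaks, near 530 nm for neutral red and 600 nm for Acid Blue 25, diluting into the range of standards on the same plate. Also read 800 nm to catch fines, especially from the ball-milled powders. If it's more than about 0.02 above buffer, respin the supernatant. A filter plate is the fallback, once you've checked it for dye binding.

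Scan a full spectrum for each powder and dye, plus the blanks. Chars oxidized with nitric acid can shed brown fragments even after washing, and these appear to bind some dyes and shift their peak. That can inflate removal, and neither subtracting the blank nor reading at the new peak fixes it. Your powders may be fine, but if a blank-corrected peak differs in position or shape from the dye-only control, list that pair as not quantifiable by this assay, note the shift and leave it unranked.

Spend the first three days piloting four contrasting powders, including the most harshly acid-treated, at 0.1, 0.5 and 2 mg/mL, then choose one dose per dye that puts most between 20 and 80% removal. That leaves time for the screen and a repeat with fresh slurries. Calculate removal from blank-corrected concentrations against the dye-only controls, and report the mean and standard deviation with dose, pH and time. Rerun anything above 95% at a lower dose to rank it.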